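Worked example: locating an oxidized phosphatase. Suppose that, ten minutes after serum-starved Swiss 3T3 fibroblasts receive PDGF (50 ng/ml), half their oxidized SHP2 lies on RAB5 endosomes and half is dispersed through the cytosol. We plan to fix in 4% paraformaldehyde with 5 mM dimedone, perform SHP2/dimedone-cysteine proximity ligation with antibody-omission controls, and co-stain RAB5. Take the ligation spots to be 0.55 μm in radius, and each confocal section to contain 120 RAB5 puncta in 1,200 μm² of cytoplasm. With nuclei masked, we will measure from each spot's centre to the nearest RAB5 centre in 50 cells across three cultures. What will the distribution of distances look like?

With spots this large and vesicles this numerous, could chance mimic colocalization? RAB5 density is 0.1 per μm², and each spot covers about 0.95 μm². For roughly randomly scattered vesicles, a cytosolic spot has a RAB5 centre within its radius with probability 1 − exp(−0.095), or about 9%. That is far too little to imitate a 50% endosomal pool. Cytosolic spots will have a median nearest distance near 1.5 μm, whereas endosomal spots are offset only by vesicle size and localization error.

The distribution will therefore show a sharp peak within a few tenths of a micrometre and a broad hump around 1–2 μm, with roughly 55% of spots within 0.55 μm of RAB5.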